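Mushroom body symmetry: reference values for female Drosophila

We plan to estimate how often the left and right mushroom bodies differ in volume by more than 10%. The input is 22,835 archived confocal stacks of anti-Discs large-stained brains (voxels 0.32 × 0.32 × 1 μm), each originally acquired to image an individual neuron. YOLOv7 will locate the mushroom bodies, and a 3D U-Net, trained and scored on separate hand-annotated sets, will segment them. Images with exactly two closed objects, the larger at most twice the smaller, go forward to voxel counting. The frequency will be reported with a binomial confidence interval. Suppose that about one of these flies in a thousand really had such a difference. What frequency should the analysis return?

At one in a thousand, you would have about 23 truly asymmetric flies, so the result depends on how often the other 22,800 or so are mismeasured. A false-positive rate of just 0.1% would double your estimate.

Segmentation error is likely to exceed that comfortably. As a rough illustration, independent volume errors of 3% per side give a left-right standard deviation of about 4%, putting around 2% of perfectly symmetric brains over the threshold. At 5% per side, that becomes about 16%. Shared errors cancel, but a missed lobe or uneven staining on one side does not, and a good average overlap score says little about these tails.

The archive adds another problem. These stacks were framed to capture individual neurons, so some may clip one mushroom body or image it poorly. A truncated structure can still yield a closed object, and your twofold filter admits anything that has lost up to half its volume.

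I would therefore expect a frequency well above 0.1%, plausibly several percent or more and made up mostly of artefacts, although the exact figure requires measuring the errors. The binomial interval will be narrow around the wrong value, because it covers only sampling. Check that both structures are fully within each stack, then have flagged brains, or a random sample of them, manually segmented without sight of the automated masks. Include some unflagged brains, especially near the threshold, to assess misses. Base the reference value on confirmed cases, and call the raw figure a flagging rate.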